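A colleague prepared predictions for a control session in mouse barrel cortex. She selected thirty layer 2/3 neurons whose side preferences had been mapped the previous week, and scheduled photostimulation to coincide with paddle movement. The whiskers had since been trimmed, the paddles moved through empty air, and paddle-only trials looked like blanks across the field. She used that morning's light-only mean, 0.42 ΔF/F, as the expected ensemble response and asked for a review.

Her prediction is appropriate. A reviewer would ask for separate predictions by cell class if the paddles delivered whisker input during photostimulation. Such input recruits inhibition, leaving untuned and ipsilateral-preferring targets roughly 0.1 ΔF/F below the sum of their separate responses, while well-driven contralateral targets reach about the full sum.

In this session, however, the paddles touch nothing and evoke no response in the field. There is no whisker volley to recruit that inhibition. Last week's tuning labels describe responses to a stimulus that these cells will not receive.

She should go ahead with ordinary addition. The light response is 0.42 and the paddle response is zero, so the expected combined response is 0.42 ΔF/F. Each individual cell should likewise stay near its own light-only mean, with no deduction for any class. Using that morning's calibration was sensible, because it reflects the current preparation. She can keep the same power and response window, interleave the conditions as usual, and report the ensemble mean with its uncertainty.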